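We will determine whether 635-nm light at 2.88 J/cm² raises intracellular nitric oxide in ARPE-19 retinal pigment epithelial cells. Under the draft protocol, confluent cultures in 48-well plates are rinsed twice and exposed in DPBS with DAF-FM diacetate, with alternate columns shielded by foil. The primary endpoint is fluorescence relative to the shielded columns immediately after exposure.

A quick verdict of "no effect" from this protocol could blame the light for what missing fuel caused. Without substrate, these cells may show no response. Pyruvate should permit a rise of roughly 15%, while succinate can push the signal below sham. We will therefore supplement the primary exposure buffer with 8 mM sodium pyruvate and allow no substitutions. Because the supporting evidence is narrow, a pilot will compare supplemented and unsupplemented DPBS. Each will have its own shams, and we will report raw fluorescence and 100 × (exposed − sham)/sham separately.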